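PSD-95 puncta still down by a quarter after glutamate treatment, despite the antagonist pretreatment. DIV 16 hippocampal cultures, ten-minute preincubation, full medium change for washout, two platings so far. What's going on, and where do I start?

My first suspect is the full medium change. At DIV 16, fresh medium or a moment's exposure to air can stress neurons enough to cost puncta, and an antagonist that has just been washed out can't protect them. That drops down the list if your 25% is measured against controls washed identically.

1. To prevent washout damage, save the conditioned medium beforehand, rinse gently with warm, osmolarity-matched solution without uncovering the cells, and return the saved medium with antagonist in it.
2. The block may be incomplete. Ten minutes is usually enough, but the antagonist must also be in the glutamate solution. Glutamate can outcompete APV, so try 100 µM D-APV from fresh stock, or 10 µM MK-801, which is noncompetitive.
3. Other receptors may be responsible. Assuming you're blocking only NMDA receptors, glutamate still activates AMPA receptors and group I mGluRs. Add 10 to 20 µM NBQX first, then 10 µM MPEP with 100 µM LY367385 if loss persists.
4. The counting may exaggerate the loss, since dimmer staining pushes puncta below threshold. Stain conditions together, keep acquisition settings fixed, and measure intensity as well as density, blind.

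Start with one plating split into untouched, wash only, antagonist only, glutamate, glutamate with your antagonist throughout, and glutamate with MK-801 plus NBQX. Loss in the wash-only wells points to handling. Rescue by continuous antagonist points to timing, while rescue only by the combination means incomplete block or another receptor.

Costain for MAP2 and check nuclei, because beaded dendrites or condensed nuclei mean you're measuring excitotoxicity and need less glutamate or a shorter pulse. If glutamate stays messy and your question concerns NMDA receptors, switch to 20 µM NMDA for three minutes, then confirm the result across at least three platings.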